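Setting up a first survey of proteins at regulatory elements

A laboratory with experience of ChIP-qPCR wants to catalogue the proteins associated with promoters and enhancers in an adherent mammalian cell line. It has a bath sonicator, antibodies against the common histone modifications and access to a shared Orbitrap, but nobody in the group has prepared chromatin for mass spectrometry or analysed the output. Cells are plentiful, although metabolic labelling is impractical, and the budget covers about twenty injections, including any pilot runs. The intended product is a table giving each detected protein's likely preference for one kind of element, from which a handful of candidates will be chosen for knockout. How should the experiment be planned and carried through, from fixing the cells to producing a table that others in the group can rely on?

I would compare H3K4me3 (promoter) and H3K4me1 (enhancer) pulldowns by label-free ChIP-MS, adding H3K27ac for activity, total H3 for general chromatin and IgG for background. Three independent cultures take fifteen injections, leaving three for a pilot (H3K4me3, H3K4me1, IgG) and two spare. Involve the facility first.

Start with about 50 million cells per pulldown. Fix in PBS with 2 mM DSG for 45 minutes to retain cofactors, then 1% formaldehyde for ten minutes, and quench with 125 mM glycine. Isolate nuclei and shear to 200 to 500 bp, running a time course because double fixation slows shearing. Incubate overnight with 10 to 20 µg of antibody on magnetic beads, without BSA blocking, and confirm enrichment by qPCR before spending injections.

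Wash as for ChIP, then three times in 50 mM ammonium bicarbonate, changing tubes to leave detergent behind. Have the facility digest on the beads with trypsin, desalt and run 90 minute gradients in randomised order. Proceed if the pilot shows TFIID favouring H3K4me3 and plenty of regulators above IgG. If you see little beyond histones and antibody, increase the chromatin and crosslink the antibody to the beads.

Search with MaxQuant or FragPipe at 1% FDR. Keep proteins with at least two unique peptides, detected in two replicates of one mark and roughly threefold above IgG. Normalise the histone pulldowns to core histones, then compare marks in limma. Flag proteins detected with only one mark rather than imputing ratios.

Report peptide counts, enrichment over both controls, H3K27ac signal, the H3K4me3/H3K4me1 ratio and adjusted p value. Call a preference at twofold and 5% FDR, leaving the rest unresolved, and check that cutoff against proteins with ChIP-seq data. These calls describe marks, and H3K4me1 also flanks active promoters. Flag calls for all Polycomb (PRC1 and PRC2) subunits as unreliable. In mouse ES cells they spread around repressed promoters with similarly low levels of both marks, giving near ties that tip PRC2 into false enhancer calls, though your line may differ. Before making knockouts, check each candidate by ChIP-qPCR at several promoters, enhancers and negative sites, including repressed promoters for any Polycomb subunit.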